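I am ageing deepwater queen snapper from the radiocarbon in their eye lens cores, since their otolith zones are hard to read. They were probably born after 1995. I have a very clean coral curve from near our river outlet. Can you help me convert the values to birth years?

Start by testing that curve against regional fish. Mill about 0.2 mm from the edges of archived shallow-reef adult otoliths with known capture dates, regress Δ14C on formation midpoint, and compare slopes and levels. Despite the river, your coral could read high, making births late by offset/|slope|, or roughly two years for 5‰. Your fish would then seem too young. Use the otolith line for dating. Lens carbon comes from surface-derived food, but this application is less established, so first check that lenses from known-age juveniles fall within the line's prediction intervals.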